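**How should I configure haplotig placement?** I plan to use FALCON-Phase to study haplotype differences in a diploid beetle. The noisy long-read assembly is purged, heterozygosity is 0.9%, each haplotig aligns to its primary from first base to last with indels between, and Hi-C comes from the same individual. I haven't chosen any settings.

**Best answer.** Placement sets boundaries on what gets analysed, which causes bias when distinctive material lies outside them. Dissectors can lose most of a crab's stored molting hormone by missing small parts of the storage organ.

FALCON-Phase similarly keeps only aligned spans, and can shed tens of megabases when haplotig ends are too divergent to match. That requires sequence beyond the outermost matches, however, and you have none. Your indels lie inside the retained spans, so editing placement to keep entire haplotigs would give the same coordinates.

Use the default placement, mince, map the Hi-C reads and phase. Then call differences in the ordinary way, by aligning the unzip-style haplotigs to the phased primary assembly.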